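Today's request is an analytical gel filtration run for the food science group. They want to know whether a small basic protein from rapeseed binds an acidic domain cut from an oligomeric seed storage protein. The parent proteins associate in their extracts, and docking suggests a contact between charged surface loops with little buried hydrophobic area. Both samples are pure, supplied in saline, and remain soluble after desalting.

My habit would be 50 mM NaCl, but that could screen this attraction enough for the column to separate the pair. I will instead dialyze, incubate and run in 20 mM HEPES, pH 7.2, with only 5 mM NaCl. Doubling that salt might lose most of the complex, though the threshold is poorly established and I will check it. If spare basic protein sticks to the resin, I can afford that. My evidence will be co-elution on a gel, relative to separate runs. Low salt can mislead, so thermophoresis in the same buffer with 0.05% Tween 20 will follow.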